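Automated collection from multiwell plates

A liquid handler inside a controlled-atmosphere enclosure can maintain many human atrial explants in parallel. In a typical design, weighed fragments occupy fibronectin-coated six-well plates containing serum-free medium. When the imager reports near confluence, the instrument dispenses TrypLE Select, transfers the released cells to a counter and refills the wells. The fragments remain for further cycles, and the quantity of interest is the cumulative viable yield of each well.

The program should renew the coating in every cycle. An enzyme exposure of about seven minutes can leave a well poorly adhesive, apparently by removing fibronectin. Serum would supply replacement attachment proteins, but defined medium may not. A routine that merely washes and refills can therefore record very low later yields from fragments that are still releasing cells.

After cell transfer, program a slow rinse that leaves the tissue in place. Dispense enough 10 µg/mL fibronectin in saline to cover the well floor and fragments, hold for 30 minutes at 37°C, and exchange it for complete medium. Where the pause is inconvenient, refill with medium containing 10 µg/mL fibronectin. Neither residual coating nor cell-made matrix should be assumed sufficient.

Subsequent images should show an advancing border of spread cells. Flag wells with aggregates and bare plastic as possible adhesion failures.

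The effect is not widely documented and may vary between installations. Before fixing production targets, run both treatments alongside simple refilling, with tissue from several donors, and measure successive yields per milligram.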